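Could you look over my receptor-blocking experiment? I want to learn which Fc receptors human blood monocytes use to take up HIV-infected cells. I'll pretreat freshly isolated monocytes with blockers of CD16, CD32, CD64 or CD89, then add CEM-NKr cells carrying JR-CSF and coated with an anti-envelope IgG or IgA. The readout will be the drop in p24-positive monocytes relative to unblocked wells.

Establish that there is uptake to block. Primary monocytes may show none with infected CEM-NKr cells, even with an antibody that works well on infected primary CD4+ T cells. Every blocker would then appear to do nothing.

Since this varies among laboratories, begin without blockers. Test the two target types in parallel on one monocyte preparation, using a proven antibody alongside irrelevant-antibody and antibody-free wells. Subtract the irrelevant-antibody percentage of p24-positive monocytes, and do your blocking with targets that leave a clear signal. Should that comparison be impractical, switch to primary CD4+ T cells.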